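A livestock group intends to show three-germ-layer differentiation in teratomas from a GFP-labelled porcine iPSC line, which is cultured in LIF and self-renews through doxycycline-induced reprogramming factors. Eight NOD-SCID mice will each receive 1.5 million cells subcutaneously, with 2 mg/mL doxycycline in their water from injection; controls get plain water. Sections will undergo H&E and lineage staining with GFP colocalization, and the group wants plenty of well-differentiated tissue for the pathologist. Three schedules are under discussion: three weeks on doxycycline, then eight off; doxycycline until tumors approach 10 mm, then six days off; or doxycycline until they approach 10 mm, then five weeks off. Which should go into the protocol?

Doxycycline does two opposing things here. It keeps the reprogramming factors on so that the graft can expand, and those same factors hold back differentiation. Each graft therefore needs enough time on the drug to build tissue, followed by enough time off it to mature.

The first period is best set by size. Grafts grow at different rates, and stopping at three weeks could leave some with hardly any tissue, so I would wait until they approach 10 mm.

The second period depends on whether a tumor of that size can maintain itself once the factors are gone. These cells rely on them in culture, and engraftment may not have changed that. I can identify that doubt, but cannot reason my way to whether the mass will mature or waste away. Here I have to rely on a small amount of empirical knowledge: such porcine grafts can regress sharply in the first week off doxycycline, and can already stain for all three germ layers by about the end of it. Five weeks might give better architecture, but carries a real risk of leaving too little to assess.

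I would write in doxycycline until each tumor approaches 10 mm, then six days off, using the lineage stains with GFP where H&E is inconclusive. Daily measurements will show whether this line regresses, and any tumor whose diameter halves sooner should be collected that day.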